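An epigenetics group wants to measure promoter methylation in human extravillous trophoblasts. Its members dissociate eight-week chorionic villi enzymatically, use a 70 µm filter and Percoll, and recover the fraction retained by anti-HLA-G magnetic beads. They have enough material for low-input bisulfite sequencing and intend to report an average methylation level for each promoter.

**1. Why might DNA from the entire fraction give misleading averages?**

It may include syncytiotrophoblast DNA. Fragments of that tissue are weakly positive for HLA-G and can be retained despite the earlier cleanup. Each contributes about 5–15 nuclei, pulling the averages towards the syncytial pattern.

**2. Suppose 5% of objects are fragments, each with ten times a target cell's DNA. How much of the DNA is theirs?**

For an object fraction p and relative content r, the share is pr/(pr + 1 − p). These assumed values give 0.5/1.45, or roughly a third. Purity by object count therefore greatly overstates purity by DNA.

**3. What should happen before extraction, and how is success judged?**

The group should examine a Hoechst-stained portion microscopically, measuring the large multinucleated bodies and the smaller cells with single nuclei. They should then collect the small cells by micropipette from a shallow layer of suspension and lyse only those. Because the procedure has had little validation, they should confirm removal in each isolate by scoring several hundred objects before adding lysis buffer.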